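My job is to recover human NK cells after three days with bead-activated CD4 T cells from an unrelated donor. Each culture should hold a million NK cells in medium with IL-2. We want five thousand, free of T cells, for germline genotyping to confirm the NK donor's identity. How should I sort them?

The obvious gate uses lineage markers established in blood, and in new surroundings such markers can turn up on other cells. That applies here. NK cells touching activated T cells can acquire CD3 and stain dimly for CD4, so a negative gate drops some, probably those that made contact. To count them or measure activation, I'd need to dye them before mixing.

But that loss only misleads if the answer depends on how many cells I keep, or which. These NK cells all share one donor's germline genotype. Even losing most would leave far more than I need.

I'll harvest with EDTA and pipetting, stain for viability, CD3, CD4 and CD56, and sort five thousand live CD3−CD4−CD56+ singlets as usual.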